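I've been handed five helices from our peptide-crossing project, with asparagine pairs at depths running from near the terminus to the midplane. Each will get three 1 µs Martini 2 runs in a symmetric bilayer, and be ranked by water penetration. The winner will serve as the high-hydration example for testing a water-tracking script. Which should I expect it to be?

Ranking a depth series by water gives me pause. When a score stands in for an activity, it misses cases that have the activity but can't produce that particular signal. Central polar residues can help peptides cross by depleting lipid tails while remaining dry, so water can undersell them. Labs differ on this, and to choose a crossing helper I'd count central tail beads and check barriers.

But that error needs water to be standing in for something else. The script test calls for hydration itself. The central design might well be the best helper, and that wouldn't make it any wetter.

I expect an intermediate depth to win. I'll count water beads within 2.5 nm of the helix laterally and 2.0 nm of the membrane centre, compare replica means, and hand over the wettest.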